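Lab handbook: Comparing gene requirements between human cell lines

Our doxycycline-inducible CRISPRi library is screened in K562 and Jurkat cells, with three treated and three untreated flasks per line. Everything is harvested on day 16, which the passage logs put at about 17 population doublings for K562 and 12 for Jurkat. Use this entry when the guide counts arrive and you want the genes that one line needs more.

Seventeen doublings versus twelve matters: depletion can plateau, so per-doubling scores can invent line-specific dependencies.

1. Plot the lines' log2 fold changes against each other. Continue unless they scale as 17/12.
2. Estimate each knockdown's doublings: n = m + log2((x + 0.5)/b), with culture doublings m, treated counts per million x, and untreated mean b.
3. Align n across all treated flasks by cyclic LOESS to remove curvature, assuming most guides behave alike.
4. Convert aligned n* to b × 2^(n* − m), restore read totals and round, because DESeq2's interaction test needs counts.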